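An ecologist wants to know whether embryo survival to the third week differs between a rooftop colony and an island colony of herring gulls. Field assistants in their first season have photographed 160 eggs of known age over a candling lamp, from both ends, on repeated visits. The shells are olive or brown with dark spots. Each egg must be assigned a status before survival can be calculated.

Start with how the picture forms. Light crosses both contents and shell, so pigment and spots can mask thin vessels and blood rings.

Let S be true survival and v the probability that a living embryo shows vessels. If only eggs with vessels count as alive, and no dead egg does, apparent survival is S × v. Seeing vessels half the time halves the estimate, and darker shells at one colony could create a false difference.

We therefore need a coarser feature that changes at death. The air cell is large and bright, and decomposition smears its boundary. Score blunt-end images as alive when that boundary is sharp, not alive when blurred, and unreadable when poor. Use only ages at which eggs that later hatched show it clearly.

Infertile eggs also look blurred, so exclude those that never developed a growing, distinctly edged shadow. For each colony, estimate S as eggs scored alive divided by readable fertile eggs.

This cue has thin support and needs checking in gulls. Measure each assistant's errors blind on known living and dead eggs from both colonies before comparing survival.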